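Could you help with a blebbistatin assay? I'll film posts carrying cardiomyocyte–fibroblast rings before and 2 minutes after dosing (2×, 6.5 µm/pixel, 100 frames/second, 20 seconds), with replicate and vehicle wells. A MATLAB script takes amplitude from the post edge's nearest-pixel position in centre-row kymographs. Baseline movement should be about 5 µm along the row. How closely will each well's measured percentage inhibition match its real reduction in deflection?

Let's follow the movement from tissue to number. The ring pulls the post about 5 µm, and the camera samples that at 6.5 µm per pixel, so the whole baseline twitch covers 0.77 pixel. At 100 frames per second we sample the peak well, and the movement runs along the chosen row. The displacement is still present in the image as changing grey levels at the edge.

Then the script rounds the edge to the nearest pixel, and we lose that information. A 0.77-pixel movement crosses either one pixel boundary or none, depending on where the edge rests. With random starting positions, about 77% of wells will read 6.5 µm at baseline and 23% will read zero. If blebbistatin halves the movement to 0.38 pixel, we still get either 6.5 µm or zero. Among wells with a measurable baseline, roughly half would show no inhibition and half complete inhibition, although all were inhibited by 50%.

Can averaging rescue us? Successive beats start from nearly the same position, so they repeat the same rounding error. Averaging many wells could recover a rough group trend, but cannot repair individual values. Vehicle wells can also jump between zero and one pixel if dosing nudges the plate or resting tension shifts. If 6.5 µm is actually the sensor pitch, we have 3.25 µm per pixel at 2×, which still gives only one or two steps at baseline.

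So the per-well percentages will match poorly, coming out mostly as 0%, 100% or undefined. We should fit the edge's intensity profile or use subpixel cross-correlation over many rows, checking against known stage displacements and a stationary post. With good contrast, roughly 0.1 pixel or better is plausible. To resolve strong inhibition, we should also increase magnification to about 1 µm per pixel or finer.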